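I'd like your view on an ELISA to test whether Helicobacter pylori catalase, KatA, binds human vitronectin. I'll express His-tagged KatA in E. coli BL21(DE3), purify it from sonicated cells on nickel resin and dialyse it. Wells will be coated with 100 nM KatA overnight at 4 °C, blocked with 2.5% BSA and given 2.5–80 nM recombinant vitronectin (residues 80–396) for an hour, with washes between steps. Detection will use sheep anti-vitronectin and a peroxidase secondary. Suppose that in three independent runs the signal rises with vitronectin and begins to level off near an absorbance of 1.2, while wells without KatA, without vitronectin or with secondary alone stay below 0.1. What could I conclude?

Following KatA from the lysate, I first notice that nickel resin also retains some E. coli proteins, which dialysis won't remove and the uncoated wells never receive. Could one be the binder? The coating solution contains only about 6 µg/mL of KatA, so a contaminant at a few percent would contribute roughly nanograms per well. It would also need to bind vitronectin tightly. That is possible, but much less likely than KatA binding if the preparation looks clean on a gel.

Next, KatA stays in the well through detection, where any active catalase can consume the peroxide that the peroxidase needs. That could reduce colour appreciably, but the KatA coating is constant across the titration, so it cannot create a rise with vitronectin, and an absorbance of 1.2 shows that detection works. Colour from KatA's own haem, or from antibodies sticking to it, would appear in the wells without vitronectin, which are blank.

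Finally, I follow the vitronectin. It could stick to plastic or BSA, but the wells without KatA exclude that as the main signal. Some bound material will leave during washing, and recombinant vitronectin can form multimers that are preferentially retained. Together with possible limits on colour development, this means the half-maximal concentration need not equal a solution dissociation constant, although the retention still reflects binding.

I would conclude that immobilised recombinant KatA binds human vitronectin in a concentration-dependent, apparently saturable way at nanomolar concentrations, and that residues 80–396 are sufficient. I would report any fitted affinity as apparent. Whether KatA captures native plasma vitronectin on intact H. pylori is a separate question, but the ELISA supports the interaction you set out to test.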